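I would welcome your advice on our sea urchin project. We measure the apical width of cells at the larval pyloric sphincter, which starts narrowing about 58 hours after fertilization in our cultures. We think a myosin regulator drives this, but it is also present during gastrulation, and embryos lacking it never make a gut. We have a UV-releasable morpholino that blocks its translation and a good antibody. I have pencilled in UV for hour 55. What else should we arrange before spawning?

Larvae can go on looking normal long after translation of a gene has stopped, because the protein made beforehand remains active. Allowing for morpholino release, binding and protein turnover, the wait may approach a full day. Your three hours could easily yield a normal sphincter even if the regulator is essential.

Count back 22 hours from narrowing and centre the experiment on hour 36, with additional dishes at 30, 42 and 48. Do not drop the early dishes because the gut is still developing, as the stored protein may see it through. Pick the last time that reliably changes apical width in an otherwise complete gut with normal differentiation.

Beforehand, verify that your UV dose, given to very early embryos, reproduces the gutless phenotype. Keep an injected dish unexposed until fixation too, in case the reagent leaks.

I am extrapolating from a small amount of fish work, so use your antibody at hour 58 to see what remains. If no time separates the two roles, look for a drug that inhibits the regulator itself and add it just before narrowing.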